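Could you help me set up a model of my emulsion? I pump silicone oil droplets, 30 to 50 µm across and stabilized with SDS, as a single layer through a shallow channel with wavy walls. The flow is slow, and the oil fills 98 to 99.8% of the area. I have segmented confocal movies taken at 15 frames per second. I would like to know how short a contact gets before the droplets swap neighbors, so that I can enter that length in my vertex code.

Start by assuming that a contact collapses while its flat part is still about as long as one water-filled junction is wide.

The classical rule waits until the two junctions touch, at a center separation ℓ = α√((1−φ)/ρ), where φ is packing fraction, ρ is droplets per area and α ≈ 2.0. But contacts can give way abruptly before that, even in slow flow without adhesion. The cutoff you need may be about twice as large, and a short one makes the model yield too late. This rests on one emulsion system and the mechanism is unknown, so calibrate it:

1. Follow many swaps, recording flat length, junction width and junction center separation. Take the onset of rapid collapse as the threshold. Film faster and change the flow rate to see whether it holds.
2. Measure φ at the droplet equators in every movie, because packing strongly affects yielding.
3. Triangulate the droplet centers. Assign each triangle an elongation tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and average by area.
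4. Compute the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Time-average the numerator and denominator before dividing.
5. With q = sign(Vxx)Qxx, fit f = 1 − 0.5 exp[(q−Q*)/λ] for the yield elongation Q* and width λ. Check that integrating dQxx/dt = fVxx recovers your measured shapes.
6. Run quasistatic simulations at several cutoffs, matching your size spread and strain amplitude. Choose α to reproduce the measured Q*(φ). The value is model dependent, so compare it with the center separations from step 1.

Polydisperse vertex simulations become unreliable above ℓ√ρ ≈ 0.3. For α around 4.4, that leaves only your movies with φ above about 0.995, so use direct imaging for the others. Skip the yielding analysis wherever shear outpaces droplet relaxation.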